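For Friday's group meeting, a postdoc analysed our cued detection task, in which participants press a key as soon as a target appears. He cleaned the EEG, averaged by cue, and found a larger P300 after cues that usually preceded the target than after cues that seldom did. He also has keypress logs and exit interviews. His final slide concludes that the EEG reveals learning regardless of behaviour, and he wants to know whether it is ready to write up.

The conclusion is premature. His averages differ both in the cue shown and in how often participants prepared. People who know the rule prepare on only some trials, and those fast trials may carry the whole enhancement. Someone knowledgeable but cautious could show none. He should reanalyse as follows, giving most attention to steps 3 and 4.

1. Attach a response time (RT) to each cue followed by a correctly detected target. Keep early and late phases apart, and use the interviews to separate aware from unaware participants.

2. Extract mean parieto-occipital P300 at 300–600 ms and the central contingent negative variation, which marks preparation, at 600–900 ms. Both windows must close before the target appears.

3. Compare cues at equal speed. Within each participant, give every low-probability trial an unused high-probability partner within 5 ms in RT, taking the closest in time. Average high minus low amplitude, and repeat at 10 and 15 ms.

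4. Compare speeds for the same cue. Split each participant's high-probability trials into RT thirds, pair the fastest with the slowest, and average fast minus slow amplitude. Do this for unaware participants too, since a similar effect there would suggest general alertness.

5. Set both effects beside the original, with confidence intervals that respect participant grouping. Search other times and electrodes with cluster-based permutation tests.

6. Inspect leftover RT imbalance and who supplied pairs. Matching needs overlapping RTs and favours people who ignore cues. Rerun without any pairs formed across participants, and distrust individual scores based on few trials.

If the matched effect disappears while the speed effect mirrors the original, the slide should say proactive cue use, leaving knowledge to the interviews. Survival at every tolerance would support cue sensitivity beyond speed. A null result could hide a small knowledge signal, and sorting by RT proves no cause. Labs disagree on this pattern, so he must see whether it holds here.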